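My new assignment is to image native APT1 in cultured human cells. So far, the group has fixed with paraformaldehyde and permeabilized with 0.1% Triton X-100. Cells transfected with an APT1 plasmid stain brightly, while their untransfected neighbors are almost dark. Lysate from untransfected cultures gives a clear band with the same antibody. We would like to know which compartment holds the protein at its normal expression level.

The telling detail is that untransfected cells blot well but barely stain. Bright transfectants do not establish enough sensitivity for endogenous APT1. Its epitope is probably masked, and gentler detergent is unlikely to uncover it, so I will replace permeabilization with denaturing retrieval.

After fixation (3% paraformaldehyde, 20 minutes, 37°C), I will quench in 50 mM ammonium chloride for 10 minutes, washing before and after. The essential treatment is 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA at pH 9.0, followed by 5 minutes submerged at 95°C. Cooled coverslips get at least three PBS washes, an overnight block in 0.5% BSA, and 30 minutes with each antibody, washing after each.

I expect mainly mitochondria, since the familiar Golgi and plasma membrane pattern seems to come from fluorescent protein tags. TOM20 and GM130 co-stains will help distinguish them.

Labs have had mixed outcomes with this, so I will run Triton alongside, include knockdown cells under both treatments, and trust only the signal that depletion removes.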